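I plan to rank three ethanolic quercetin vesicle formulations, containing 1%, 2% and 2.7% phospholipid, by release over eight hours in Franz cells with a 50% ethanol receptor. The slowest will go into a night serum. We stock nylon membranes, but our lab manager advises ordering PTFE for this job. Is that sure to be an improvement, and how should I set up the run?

Yes, for this system PTFE retains less quercetin and gives shorter lags. That makes it the better choice, although it does not prove that its rates or ranking are accurate.

If you stay with nylon, you risk choosing your serum for slowness that depends on the membrane. A quercetin formulation as rich in lipid as your 2.7% one can release about three times more slowly through nylon, enough to fall from first place to last. A solution control's rate would give you no warning, because dissolved quercetin crosses both materials about equally fast. You would simply see a wide gap that looks like sustained release.

1. Order hydrophobic 0.2 µm PTFE.
2. Soak it for one hour in 50:50 ethanol and water by volume.
3. Run all three formulations and a quercetin solution in replicate, recording rate and lag.
4. Cut up each used membrane, sonicate it in 1 mL of ethanol for 15 minutes and assay the retained drug, avoiding nylon filters.

Choose the serum candidate from the PTFE runs.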